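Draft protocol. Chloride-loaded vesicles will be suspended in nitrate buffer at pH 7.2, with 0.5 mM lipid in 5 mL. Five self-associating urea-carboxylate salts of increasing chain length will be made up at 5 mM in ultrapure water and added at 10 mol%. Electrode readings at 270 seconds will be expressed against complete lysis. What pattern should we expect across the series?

Comments. The draft will attribute every difference to molecular structure, although each compound can form assemblies and each is introduced in only one way. Where that is so, the readout may describe the preparation as much as the molecule.

Here the preparation is a plain-water stock, from which some salts of this class give no significant efflux despite working from DMSO. The dose is also low for a family that needs upwards of 15 mol% to release half the chloride. You may see little or nothing across the series and wrongly decide that chain length is irrelevant. No mechanism is established from which to predict the members affected. Other groups have had mixed outcomes, and largely aqueous stocks succeed for some members in a pH-gradient assay, so the revision should include its own test.

1. Use 5 mM stocks in neat DMSO for the main series.
2. Deliver 50 µL directly into the stirred vesicles for 10 mol%, then try 100, 150 and 200 µL.
3. Pair each volume with a DMSO blank, and omit doses at which solvent causes leakage.
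4. Repeat the shortest and longest salts from water and 95:5 water/ethanol, holding dose and vesicle batch constant.
5. Score nothing as inactive on aqueous evidence alone, and list stock solvent and concentration with each result.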